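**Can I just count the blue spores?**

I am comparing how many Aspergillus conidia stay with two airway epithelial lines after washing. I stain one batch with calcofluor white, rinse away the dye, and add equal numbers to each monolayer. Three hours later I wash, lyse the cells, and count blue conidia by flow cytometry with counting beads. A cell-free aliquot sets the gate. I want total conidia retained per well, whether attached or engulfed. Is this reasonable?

**Best answer:** Yes, your count suits that question.

Calcofluor causes trouble when people add it at the end of a coculture and assume that anything dim was sheltered inside a cell. Conidia that have spent hours with epithelial cells can take up little dye even though they remain outside. A cell-free control then sets too high an expectation of brightness, and uptake is overestimated. Answering that question takes confocal z-stacks with a host membrane label.

You stained your conidia before they met the cells. Both lines received the same labeled batch, so neither could influence how much dye bound during staining. You also use the signal only to find conidia, without inferring their location from it.

Go ahead with your gate. Calculate conidia per well as (conidial events / bead events) × beads added to the whole lysate. Keep washing and lysis identical, use monolayers of similar coverage, and compare the lines across independent experiments. Report the result as cell-associated conidia, which covers both the attached and the engulfed ones.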